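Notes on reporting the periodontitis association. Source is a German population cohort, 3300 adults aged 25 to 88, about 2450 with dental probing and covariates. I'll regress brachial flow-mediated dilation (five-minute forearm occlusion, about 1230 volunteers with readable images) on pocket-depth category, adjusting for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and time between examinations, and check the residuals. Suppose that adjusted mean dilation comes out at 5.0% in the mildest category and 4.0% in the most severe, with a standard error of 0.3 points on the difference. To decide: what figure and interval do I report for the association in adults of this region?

The adjusted difference is 4.0 minus 5.0, or −1.0 percentage point, and 1.96 standard errors add about 0.6 on either side. That precision is plausible: a residual standard deviation of roughly 3.5 to 4 points, with about 300 people in each extreme category, gives a standard error near 0.3.

The main question is whether the volunteers can stand for the region. At most 1230 of 3300 people, or 37%, enter the model, and they are probably younger and healthier than the rest. That can shift mean dilation without shifting the difference between categories, and selection through age, smoking and the other modelled factors is largely handled by adjustment. Serious bias needs participation to depend on gum status and dilation beyond those covariates, or a very different association among those omitted. To cancel the result among the 2450 with dental data, the unscanned half would need an association of about one point in the opposite direction, which is implausible. Even if theirs were only half as strong, the combined figure would be about −0.75, well within the interval.

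Artery size could also matter, since dilation is divided by resting diameter. In an artery of roughly 4 mm, 5% and 4% correspond to 0.20 and 0.16 mm. Producing that gap through the denominator alone would require arteries 25% wider in the severe group, whereas a difference of a few percent is more realistic after adjustment for sex, age and waist.

The figure to report is therefore an adjusted difference of −1.0 percentage point, with a 95% confidence interval of about −1.6 to −0.4, for the most severe versus the mildest pocket-depth category. It is a reasonable estimate of the observational association in the region's adults with teeth to probe, stated alongside the number analysed and the fact that they were volunteers with readable scans.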